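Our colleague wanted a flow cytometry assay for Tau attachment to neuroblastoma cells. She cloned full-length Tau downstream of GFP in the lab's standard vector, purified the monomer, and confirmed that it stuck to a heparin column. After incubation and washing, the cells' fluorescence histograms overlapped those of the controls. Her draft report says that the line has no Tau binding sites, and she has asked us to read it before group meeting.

A cytometer registers fluorescence from molecules that stay on a cell through the washes. A positive signal thus requires binding sites, a working fluorophore, and a fusion that still binds as Tau does. The draft blames the first without establishing the third.

Her construct puts about 27 kDa on Tau's N-terminus. APEX2, which is similar in size, can abolish cell binding from that position, probably by masking a membrane-binding region. The heparin column offers little reassurance, because intact basic repeats do not guarantee attachment to cells. Masking remains an inference, and GFP may behave differently, so she should test it as follows.

1. Make Tau with GFP at the C-terminus, the better default. Purify both fusions as monomers, along with free GFP. A longer linker or extra protein cannot be counted on to rescue the original.
2. Check the inputs on a blot and measure fluorescence per mole, so that a dim preparation is not scored as a poor binder.
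3. Give the cells matched molar series of all three proteins, spanning 200 nM, in serum-free medium for 30 minutes at 4 °C. The cold limits internalization.
4. Wash cold, keep the samples chilled, and record median fluorescence for live single cells.
5. Subtract autofluorescence and correct for brightness. At each dose, calculate net binding as fusion signal minus free GFP signal.
6. Keep the orientation whose net binding increases with dose. A single flat curve points to interference by the tag. Two flat curves call for untagged Tau, detected by immunoblot, before any claim that sites are missing.

If she later seeks receptors by proximity labeling, the enzyme fusion needs the same validation. Proteins enriched over free enzyme should then be confirmed by co-immunoprecipitation with enzyme-free Tau, binding to purified ectodomains, and knockdown followed by an uptake assay. For now, her report can say only that this construct gave no detectable binding.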